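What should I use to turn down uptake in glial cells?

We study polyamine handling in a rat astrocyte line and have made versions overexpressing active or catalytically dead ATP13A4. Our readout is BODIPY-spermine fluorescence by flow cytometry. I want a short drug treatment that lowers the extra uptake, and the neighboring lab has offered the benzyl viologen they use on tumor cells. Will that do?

It may not. Benzyl viologen can block one line's native uptake while sparing uptake driven by overexpressed ATP13A4 in another. Start with MGBG, or methylglyoxal bis(guanylhydrazone), which competes with polyamines for uptake. Preincubate at 10 µM for 30 minutes, add 1 µM label for two hours, then wash and measure fluorescence and viability against vehicle controls.

MGBG is not selective, and the overexpression evidence is limited to breast epithelial cells, so test both compounds in your astrocytes. If active cells stay far brighter than mutant cells despite treatment, suspect the drug.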